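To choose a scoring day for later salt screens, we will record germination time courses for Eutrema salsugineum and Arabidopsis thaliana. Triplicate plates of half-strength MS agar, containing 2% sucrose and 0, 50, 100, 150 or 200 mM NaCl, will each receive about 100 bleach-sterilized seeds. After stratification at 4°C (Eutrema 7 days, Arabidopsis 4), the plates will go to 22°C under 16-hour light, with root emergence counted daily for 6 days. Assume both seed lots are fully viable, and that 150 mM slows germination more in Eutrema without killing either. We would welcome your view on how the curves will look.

This plate assay was developed for Arabidopsis and relies on small seeds that imbibe readily, tolerate bleach, lose dormancy on chilling and produce a visible root. Eutrema is a close relative with similar seeds, so the method should transfer well. Its dormancy can be deeper, and viability alone does not guarantee readiness to germinate. However, the longer stratification addresses this, and any residual dormancy large enough to matter would show as a slow or incomplete salt-free curve.

Chilling on salt could also influence the response, since the seeds experience low water potential while dormancy is being released, and Eutrema does so for three days longer. This might shift the curves somewhat, but it would change the choice of scoring day only if the later screens used a different pretreatment. With the same procedure, any interaction is part of the response being calibrated. It would need separating only for a claim about mechanism.

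The curves should therefore be sigmoid, moving later and becoming shallower as salt rises. As rough estimates, both salt-free controls should approach completion by days two to three, with Arabidopsis perhaps slightly ahead. There should be little change at 50 mM and a clearer lag at 100 mM. At 150 mM, Arabidopsis should rise first and complete most of its germination by about days three to five, while Eutrema trails and may still be climbing on day six. At 200 mM, both should be strongly delayed, with Eutrema probably remaining low. This is compatible with its being a halophyte, because adult tolerance does not require rapid germination in salt.

The plan is suitable as it stands. Day three or four is the likeliest scoring choice at 150 mM, when controls have finished and the species gap is wide. The measured curves should settle the exact day, with low counts read as delayed germination.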